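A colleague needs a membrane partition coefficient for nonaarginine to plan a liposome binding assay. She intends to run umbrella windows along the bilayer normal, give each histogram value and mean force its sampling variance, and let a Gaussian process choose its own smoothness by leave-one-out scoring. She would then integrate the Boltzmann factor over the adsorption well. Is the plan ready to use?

Each window yields local free energies and a mean force from a finite trajectory, and its variances describe only sampling scatter. Holding noise at those values while learning the kernel collapses the length scale and makes the profile error roughly six times larger. Her partition coefficient would then exponentiate that error. She should give the histograms one unknown noise level and the forces another, with broad priors reaching well above the sampling estimates. She should sample both alongside the kernel's length scale and amplitude, and calculate the coefficient from the resulting profiles.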